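A hasty reader would acquit the protease plasmin on seeing that annexin A2, a cell-surface protein, is still clipped when plasmin is inhibited. But a second protease makes a nearly identical fragment, keeping the band on the blot.

Two ion channels can be wrongly dismissed too. Nerves lacking them still secrete a peptide in strong lidocaine, through a mechanism that needs neither. Each time, a substitute supplies the expected signal.

**Exercise.**

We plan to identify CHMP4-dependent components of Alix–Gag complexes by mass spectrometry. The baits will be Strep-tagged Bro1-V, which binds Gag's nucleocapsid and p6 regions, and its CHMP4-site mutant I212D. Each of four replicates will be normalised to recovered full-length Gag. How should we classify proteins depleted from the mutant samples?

**Solution.** Recovered Gag, like the clipped band, has two origins. Binding through p6 can maintain it when nucleocapsid binding fails, so normalisation will not make the complexes equivalent. Proteins that need the nucleocapsid contact could be mislabelled as CHMP4-dependent.

This is a real ambiguity for Bro1-V I212D, which binds full-length Gag but not detectably Gag lacking p6. Classify depleted proteins only as sensitive to I212D. Before booking instrument time for the stronger claim, test alternative CHMP4-site mutants beside wild type against full-length Gag and Gag lacking each region in turn. Use one only if both contacts survive in the exact bait construct.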